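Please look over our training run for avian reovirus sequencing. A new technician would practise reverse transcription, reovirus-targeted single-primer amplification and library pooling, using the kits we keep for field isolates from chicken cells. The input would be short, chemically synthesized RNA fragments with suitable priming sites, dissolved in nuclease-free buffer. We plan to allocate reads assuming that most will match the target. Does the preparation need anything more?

Reads derive from the nucleic acid put into the reaction. When that comes from resin-treated chicken cell lysate, surviving host material can leave field reovirus with a few percent of the reads, and host rRNA depletion belongs before reverse transcription.

Your fragments are synthetic and sit in clean buffer, so there is no chicken RNA to remove. Reverse transcribe, amplify, quantify and pool normally, with a no-template control. The yield will not predict that of field isolates, but for this exercise, proceed as planned without depletion.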